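# Freshly wetted latex films show less bound water by DSC than soaked ones

When dried acrylic latex films are placed in a pan with water and scanned promptly by differential scanning calorimetry (DSC), they show no peak for freezing bound water, even down to −60 °C. After a week's immersion, the same materials show this peak near −45 °C on cooling, well below the free-water peak near −20 °C. Total bound water, taken as total water minus free water, is also lower without the soak, by roughly 15–50% depending on the formulation. A prompt scan of a freshly wetted polymer film therefore cannot tell you that it is unable to hold freezing bound water.

The cause is too little contact time. These films take up water over days, so a few heating and cooling cycles in the pan do not replace soaking, even though they are meant to homogenize the sample.

Immerse the film in excess water for about a week before loading the pan. Weigh each piece dry before the soak and again at loading to obtain its total water. Scanning between −60 and 60 °C at 5 °C/min works. Read the peaks on cooling.

A week reveals the peak but does not always bring the film to equilibrium. Uptake can level off in about four days, while a film made with a polyethylene glycol comonomer can still be gaining water at around ten. Weigh companion pieces daily, and if they are still gaining, do not report the result as an equilibrium value.

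This behavior holds for surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C. Its extent in other polymers isn't established, nor is whether shorter soaks suffice. For a different material, scan a week-soaked piece and a matched, freshly wetted piece to −60 °C with the same program and similar total water. A cold peak that is missing or smaller in the freshly wetted piece shows that preparation matters.

Liquid latex partly dried in the pan shows freezing bound water without any soak, so scan it directly if your question concerns water leaving during film formation. If your question concerns water entering an already dried film, soak for a week by default and state the soak time with the result.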